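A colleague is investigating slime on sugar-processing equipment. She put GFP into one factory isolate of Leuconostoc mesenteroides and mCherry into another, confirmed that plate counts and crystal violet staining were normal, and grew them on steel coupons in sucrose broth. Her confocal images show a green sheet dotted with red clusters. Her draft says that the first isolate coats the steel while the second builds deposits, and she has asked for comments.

The draft's conclusion is premature, because the cluster builder has only been seen carrying mCherry. A construct can make one isolate clump and have no visible effect on another. Normal counts and staining cannot exclude this, as neither records shape. The evidence comes from Streptococcus mutans and is slight, so Leuconostoc needs a direct check.

She should make the two missing strains, giving her each isolate in each color. All four and both untagged parents should then grow on separate coupons in three or more independent experiments. With a shared counterstain in a separate channel, she can compare form, coverage, cluster size and thickness at five or more sites per coupon.

Any version that consistently differs from its parent beyond replicate scatter must go, whatever its color. If the second isolate clusters only when red, she should use its green version with the first isolate's red version, provided both pass. If all four pass, she should mix them both ways. Her interpretation is supported if the clusters stay with the second isolate.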